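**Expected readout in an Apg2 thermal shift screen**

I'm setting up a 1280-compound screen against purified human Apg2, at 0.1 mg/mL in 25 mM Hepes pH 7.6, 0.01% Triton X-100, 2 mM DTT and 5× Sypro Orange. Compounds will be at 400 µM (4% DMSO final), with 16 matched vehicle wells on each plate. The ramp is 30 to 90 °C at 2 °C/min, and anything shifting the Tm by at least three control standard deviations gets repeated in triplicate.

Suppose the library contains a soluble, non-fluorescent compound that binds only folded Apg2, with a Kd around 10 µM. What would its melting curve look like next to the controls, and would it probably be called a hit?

Let's put the concentrations on the board. Apg2 is about 95 kDa, so we have roughly 1 µM protein and a large excess of compound. At 40 times its Kd, the compound occupies about 98% of the folded protein. Since it binds only that state, unfolding now costs extra free energy, and the melting temperature must rise.

We can estimate the shift as RTm²/ΔH multiplied by ln(1 + L/Kd), where the logarithm is about 3.7. Assuming a Tm near 50 °C and an unfolding enthalpy of 400 to 800 kJ/mol, we get roughly 4 to 8 °C, or somewhat less if binding weakens on heating.

Could 4% DMSO spoil that comparison? It may move the Tm by roughly a degree or two, but our vehicle wells move with it. It would have to largely unfold Apg2 or abolish binding to hide the shift, and neither is likely at this level.

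We should also consider Triton, because Sypro Orange fluoresces in micelles. At 0.01%, we have about 0.16 mM, somewhat below its critical micelle concentration of roughly 0.2 to 0.3 mM. Some extra background is plausible, but it is unlikely to bury the transition, and the first vehicle curves will show us directly.

We therefore expect a familiar melting curve, with a fluorescence rise followed by a decline as the protein aggregates, displaced several degrees to the right of the controls. Because Apg2 has multiple domains, the transition belonging to the bound domain may move most. With a control standard deviation of roughly 0.2 to 0.5 °C, our threshold is about 0.6 to 1.5 °C, so the compound would very probably be called a hit and confirm in triplicate.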